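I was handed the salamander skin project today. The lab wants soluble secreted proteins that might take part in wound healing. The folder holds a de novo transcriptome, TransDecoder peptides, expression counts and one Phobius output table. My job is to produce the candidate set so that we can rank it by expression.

I could simply filter the table, but nobody has verified these starts. If TransDecoder began too far upstream, Phobius may have taken a signal peptide for a membrane helix, and I would lose that candidate. I'll first pull the negatives with a helix starting within about 70 residues, treating that distance as a guess. I'll shorten each to the last methionine before its helix and rerun Phobius. Those gaining a signal peptide join the positives, flagged, before I exclude remaining helices. Real anchors could fool me, so I'll check where homologs begin.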